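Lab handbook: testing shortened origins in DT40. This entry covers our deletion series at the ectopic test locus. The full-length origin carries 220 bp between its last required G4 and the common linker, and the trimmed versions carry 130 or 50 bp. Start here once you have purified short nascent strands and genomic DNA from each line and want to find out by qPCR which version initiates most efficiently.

1. Measure every version 330 bp downstream of that G4's 3′ end. One shared amplicon would sit nearer the peak in trimmed origins and could roughly double their signal, despite the strands' length.
2. Centre amplicons 110, 200 and 280 bp into the linker, respectively, within about 20 bp, because each position must equal 330 minus the spacer.
3. Calibrate on each line's genomic DNA, because primer efficiencies differ.
4. Run every pair on every line and plot against distance, because the bias is poorly quantified and peaks can shift.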